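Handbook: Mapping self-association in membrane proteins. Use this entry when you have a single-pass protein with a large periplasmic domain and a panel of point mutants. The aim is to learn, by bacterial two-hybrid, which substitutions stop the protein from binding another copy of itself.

1. Test wild type and several likely interface mutants both at full length and as anchorless cytoplasmic domains. In E. coli MreC, some mutants lose signal only as domains, so full-length screening overlooks them.
2. Compare formats, since your protein may differ. If wild type works in both and some mutants fail only as domains, screen with the domain. If the same mutants fail in both, keep full length.
3. Immunoblot negatives, because degradation also removes signal.
4. Since blots cannot reveal misfolding, take each candidate on to full-length crosslinking.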